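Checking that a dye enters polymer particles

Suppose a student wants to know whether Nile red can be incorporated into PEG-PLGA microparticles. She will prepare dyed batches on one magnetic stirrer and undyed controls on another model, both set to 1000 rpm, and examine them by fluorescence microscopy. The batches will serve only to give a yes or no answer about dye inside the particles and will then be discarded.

Whether the equipment needs matching depends on what will be read from the images. When diameters are compared, it does, because two stirrers at one nominal speed can produce PEG-PLGA particles whose mean sizes differ by approximately a third. The difference is easily attributed to an ingredient. Its cause has yet to be identified, and the evidence extends no further than one pair of models, but size comparisons should stay on one unit unless replicate reference batches show that two agree.

Here the only observation is the presence or absence of dye. A particle a third larger or smaller will still show whether its interior fluoresces, so the ordinary procedure is sufficient.

1. Dissolve the polymer at 0.1% w/v in dichloromethane. Add a trace of Nile red to one portion and leave the other undyed. Protect the dye from light.

2. In a fume hood, inject each portion into its own vessel of 5% w/v polyvinyl alcohol, stirred at 1000 rpm on either stirrer.

3. Continue stirring until the solvent has evaporated and the particles have hardened.

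4. Collect the particles by centrifugation and wash them several times with water to remove stabilizer and loose dye.

5. Mount each sample and locate the particles in bright field. Then image their fluorescence with identical illumination, exposure and gain for dyed and undyed samples.

6. Compare the dyed particles with the controls, which show the background signal. If it is unclear whether the dye lies inside or only on the surface, take a confocal section through the middle of several particles.

Interior fluorescence clearly above that of the controls means the dye has entered. Reference batches for sizing would add nothing to this conclusion, and the student should use both stirrers as she intended.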